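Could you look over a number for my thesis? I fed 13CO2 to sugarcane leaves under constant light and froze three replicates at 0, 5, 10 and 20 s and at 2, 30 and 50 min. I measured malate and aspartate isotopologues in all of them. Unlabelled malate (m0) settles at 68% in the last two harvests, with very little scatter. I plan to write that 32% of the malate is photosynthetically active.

Your 32% comes from harvests late enough for non-photosynthetic malate to have labelled too, so it is an upper limit, however tight the replicates.

Use your 0–20 s harvests, which largely precede that slow labelling. Aspartate is almost entirely photosynthetic and should keep pace with active malate. With each replicate as its own point, regress malate m0 (%) on aspartate m0 (%). Report 100 minus the intercept as the active percentage, with its confidence interval.

Experience differs between labs, and the correction is sometimes minor, so set the result beside your 32% to find out.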